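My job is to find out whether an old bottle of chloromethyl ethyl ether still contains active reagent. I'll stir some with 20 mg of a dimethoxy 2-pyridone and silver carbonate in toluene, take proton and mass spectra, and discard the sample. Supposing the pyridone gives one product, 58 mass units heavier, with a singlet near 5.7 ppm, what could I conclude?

This recipe borrows a site preference from one class of electrophile and applies it to another. When the manner of reaction changes, the favoured atom can change too. Indeed, this chloride with silver can alkylate methoxy pyridones wholly on nitrogen, possibly through its oxocarbenium character, and neither measurement would tell me.

To mislead me, however, that reversal needs a conclusion that depends on the isomer. It would matter before an LDA addition to a ketone, where the N-isomer can colour normally and give nothing, and DIPEA in DMF is the better way in. My sample is going to waste, and either isomer requires delivery of an ethoxymethyl group.

I could conclude that the bottle contains active reagent. I'll run the test as written, in the hood since the chloride is a volatile carcinogen, and record that it ethoxymethylates the pyridone.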